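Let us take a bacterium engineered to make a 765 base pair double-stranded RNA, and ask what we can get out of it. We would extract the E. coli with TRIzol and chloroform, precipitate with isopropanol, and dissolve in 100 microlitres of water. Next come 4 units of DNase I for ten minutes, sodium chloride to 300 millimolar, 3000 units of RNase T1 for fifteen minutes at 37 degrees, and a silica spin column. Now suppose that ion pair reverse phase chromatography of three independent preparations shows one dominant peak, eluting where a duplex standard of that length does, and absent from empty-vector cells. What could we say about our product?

Let's ask what else could survive this route and give that peak. We start with mostly ribosomal and transfer RNA, plus some DNA. TRIzol partitioning removes most of the DNA, and DNase I reduces the remainder. RNase T1 cuts after unpaired guanosines, while 300 millimolar salt stabilises the duplex, so host RNA becomes small fragments that the column largely removes or the chromatography resolves. To fool us, a contaminant would have to be abundant, resist both enzymes, elute with the standard and be missing from empty-vector cells. That combination is very unlikely.

Could we have damaged the product while digesting everything else? We should expect T1 to trim single-stranded tails, and an occasional nick could stay hidden within a duplex. But extensive cutting would give us shorter species and a broad or split profile, and we see one dominant peak at the expected position in three preparations. Small end differences would not change the identification.

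So we can say that the engineered bacteria make the intended RNA, and that our procedure reproducibly recovers it as a T1-resistant duplex of about 765 base pairs, which is the main nucleic acid species detected. Retention time does not give us the exact sequence or ends, and we would need a calibrated peak area to quote a yield, but the straightforward reading of the product stands.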